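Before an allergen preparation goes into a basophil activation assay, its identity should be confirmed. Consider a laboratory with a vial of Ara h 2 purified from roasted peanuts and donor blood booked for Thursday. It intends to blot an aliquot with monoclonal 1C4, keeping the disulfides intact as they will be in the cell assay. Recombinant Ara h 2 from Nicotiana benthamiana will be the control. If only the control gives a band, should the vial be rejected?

The vial should not be rejected on that evidence, because authentic material gives exactly this pattern. On a non-reducing blot, 1C4 recognizes the recombinant but misses natural Ara h 2 purified from roasted peanuts. The protein is still present, and pooled IgE from peanut-allergic patients detects it strongly on a blot.

Why does the monoclonal miss it? The cause is unknown. The non-reduced protein may have an altered net charge, or roasting or purification may leave a disulfide-dependent structure that hides the epitope. The choice of buffer does not depend on the answer, since reduction restores detection regardless.

Mix three volumes of the blot aliquot with one of 4× buffer containing 300 mM dithiothreitol (DTT), 200 mM Tris, 4% SDS, 40% glycerol and bromophenol blue. DTT is the decisive ingredient. Heat for 10 minutes at 95 °C, run 2 µg per lane and transfer to nitrocellulose. With 1C4 at 1:1,000 and colorimetric alkaline phosphatase detection, expect isoforms near 16–18 kDa. Keep the remaining stock untreated for the basophils, and judge its identity from the reduced aliquot.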